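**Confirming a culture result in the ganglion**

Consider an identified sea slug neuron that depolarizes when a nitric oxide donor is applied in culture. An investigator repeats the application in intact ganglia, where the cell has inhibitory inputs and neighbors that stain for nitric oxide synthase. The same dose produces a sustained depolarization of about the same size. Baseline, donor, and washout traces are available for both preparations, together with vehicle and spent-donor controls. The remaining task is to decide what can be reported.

Most investigators would first subtract the baselines and compare the two sets of responses. Here that is the correct analysis.

More is required when a dose that works on isolated cells does little in tissue that makes the same messenger. Local release may then have saturated the response, a condition called occlusion. Before attributing such a loss to inhibitory circuits, one suppresses synthesis and checks whether the dose works again. In this example, however, the untreated ganglion already gives the full response. Whatever the stained neighbors release, it has not saturated the cell, and there is no missing response for a synthase inhibitor to restore.

The analysis has five steps.

1. Confirm that dose, donor age, temperature, and bath solution were comparable. Apply the same criteria for a stable recording to both preparations.

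2. Measure the potential between spikes just before application and at fixed times afterward, such as 30 seconds and 3 minutes. Including spikes would confuse faster firing with a shift in the underlying potential.

3. Calculate each cell's response as the later potential minus the starting potential.

4. Treat the vehicle and spent-donor traces in the same way, and inspect the washout. These checks distinguish an effect of nitric oxide from drift, solution changes, and breakdown products.

5. Estimate the difference between the mean ganglion and culture responses, with a confidence interval that treats animals as the independent units. The interval shows how large a difference remains plausible, which a nonsignificant test alone does not.

Provided the controls are flat, report that the donor depolarizes the neuron in the ganglion much as it does in culture. Restrict the statement to the dose and conditions used, because release in a living animal may differ from release in a recording chamber.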